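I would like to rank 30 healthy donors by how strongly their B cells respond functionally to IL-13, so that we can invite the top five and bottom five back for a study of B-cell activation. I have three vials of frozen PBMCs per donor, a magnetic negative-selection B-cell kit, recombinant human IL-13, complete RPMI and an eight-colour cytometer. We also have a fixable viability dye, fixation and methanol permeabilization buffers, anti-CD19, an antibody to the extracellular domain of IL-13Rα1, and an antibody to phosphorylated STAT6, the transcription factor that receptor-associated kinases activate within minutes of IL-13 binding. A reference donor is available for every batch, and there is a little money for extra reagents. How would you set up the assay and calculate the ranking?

The reagents on hand point towards a short IL-13 pulse followed by phospho-STAT6 staining, but I need to consider whether that would select the right people. Receptor staining alone would not, since abundance is only one determinant of response. Phospho-STAT6 shows that the signal arrived, yet donors with similar early phosphorylation may differ in feedback and transcription. For a study of activation, I risk ranking the wrong trait.

I know that IL-13 raises CD23 on human B cells, which offers a downstream response for the price of an antibody. Proliferation would generally need a costimulus, adding its own donor variation. CD23 takes a day or two to rise, during which monocytes could respond to IL-13 and influence the result, but the negative-selection kit removes them.

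Would total B cells then be comparable? As I understand this system, naive cells express more IL-13Rα1 and CD23 than memory cells, and their share varies widely among healthy adults. A bulk ranking could largely reflect that share, and a reference donor would not correct it. Gating on IgD-positive, CD27-negative cells should remove most of this risk.

Thaw quality also worries me, because a damaged vial could put someone in the bottom five even after dead cells are excluded. With three vials each, I can afford an independent repeat.

I am fairly confident in the following plan, though less so about neighbouring ranks. I would buy antibodies to CD23, CD27 and IgD, then culture purified B cells for 48 hours with medium or a near-saturating IL-13 dose chosen by titration on the reference donor. I would stain them unpermeabilized with these antibodies, anti-CD19 and the viability dye.

Each score would be the median CD23 fluorescence of stimulated live naive B cells minus that of their unstimulated counterparts, divided by the same difference for that batch's reference. Subtraction avoids rewarding a tiny baseline. I would repeat everyone from a second vial on another day, rank the average of the two scores, and invite the five highest and five lowest.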